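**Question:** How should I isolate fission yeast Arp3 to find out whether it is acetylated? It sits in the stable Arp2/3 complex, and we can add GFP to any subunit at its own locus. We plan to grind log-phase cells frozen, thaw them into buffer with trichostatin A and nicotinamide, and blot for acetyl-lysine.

**Best answer:** Most people would worry about deacetylation in the lysate, but your inhibitors address that. I would think harder about the purification handle, because anything attached to a molecule can block its contacts or supply new ones. Immunologists meet this when a short peptide coupled to a targeting antibody makes it stick to cells lacking the antibody's receptor.

Here, GFP on Arp3 might change how modifying enzymes treat it. That is only a suspicion, but C-terminal GFP greatly reduces detectable acetylation of the budding yeast septin Shs1. A similar loss would have you calling Arp3 unmodified.

Since a tag can suppress the mark you want, leave Arp3 untagged. Put GFP on a partner whose fusion migrates well away from it, and recover the intact complex. Split the eluate between a silver stain and blots, confirm the Arp3 band by mass spectrometry, and read acetylation there, relative to the Arp3 recovered.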